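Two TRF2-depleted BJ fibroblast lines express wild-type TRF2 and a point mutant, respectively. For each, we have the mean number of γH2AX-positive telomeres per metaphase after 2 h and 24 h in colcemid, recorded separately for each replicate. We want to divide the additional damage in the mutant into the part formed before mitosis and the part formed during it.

A spread contains inherited foci, I, plus foci formed during t hours of arrest, M(t). Writing Δ for the mutant mean minus the wild-type rescue mean gives the excess:

E(t) = ΔI + ΔM(t).

Normally M stays near zero for about four hours. Then E(2) = ΔI, and E(24) − E(2) = ΔM(24).

However, one TRF2 substitution can apparently shorten that lag, so we must retain the early term:

E(2) = ΔI + ΔM(2)

E(24) − E(2) = ΔM(24) − ΔM(2).

The customary reading thus moves ΔM(2), potentially all of E(2), from mitosis to interphase. Two measurements cannot fix three unknowns, so we need independent evidence about ΔI.

Score untreated interphase nuclei and calculate their excess, N, in each replicate. Validate the assay by showing that knockdown raises nuclear foci and wild-type rescue suppresses them. Because detection differs between nuclei and spreads, N cannot be subtracted from E(2), but it distinguishes the cases.

If N is positive, E(2) may be partly or wholly inherited. If N is near zero and E(2) is positive, mitotic deprotection is accelerated, barring a brief late-G2 defect, which scoring G2 nuclei would test.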